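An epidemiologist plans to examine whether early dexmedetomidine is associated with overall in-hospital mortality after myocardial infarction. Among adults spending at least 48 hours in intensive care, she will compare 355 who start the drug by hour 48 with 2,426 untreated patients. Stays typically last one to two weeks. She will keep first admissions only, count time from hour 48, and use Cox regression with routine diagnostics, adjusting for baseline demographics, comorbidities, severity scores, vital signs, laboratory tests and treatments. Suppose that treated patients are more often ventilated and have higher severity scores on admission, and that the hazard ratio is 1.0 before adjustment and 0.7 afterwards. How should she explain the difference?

Moving from 1.0 to 0.7 requires the treated patients' baseline characteristics to predict about 1.4 times the hazard of the untreated. As a rough illustration, if ventilation doubles the hazard and is present in 70% of treated patients against 35% of the others, it contributes a factor of 1.70/1.35, or about 1.26. A modest severity difference adding another 15% brings the total to about 1.45. The stated imbalances therefore have the right direction and can easily be large enough.

Guaranteed survival before treatment could also create an apparent benefit. However, exposure is settled by hour 48, everyone must reach that point, and the clock starts there, so recipients gain no credited time while waiting for the drug. Any later starters should remain in the comparison group.

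The hazards might also be nonproportional, since early sedation and admission physiology may matter less as the stay goes on. Typical follow-up is only about five to twelve days after the landmark, though, and both models use the same deaths over the same period. Moderate fading would make 0.7 an average over that window without explaining the shift on adjustment. A reversal strong enough to make that average misleading should appear in the routine residual checks, and nothing described suggests one.

She should explain the difference as confounding by indication that masked an inverse association. Dexmedetomidine went to sicker patients, who would have been expected to die at a higher rate but died at the same rate as the others. At comparable measured baseline risk, early treatment is associated with about a 30% lower hazard of in-hospital death among patients who spent at least 48 hours in intensive care. Adding ventilation and severity to the crude model should reproduce much of the shift. This remains an adjusted association and does not establish that the drug prevents deaths.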